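When an electrode won't seal onto a BeHAPe cell, it is tempting to blame the electrode. But this engineered human line develops membrane blisters when pipetted or put into fresh medium, probably because of an accidental mutation. The trouble starts before the recording does.

Cultured neurons can mislead in another way. The touch of a recording pipette launches a calcium wave that leaves some neighbours unusually excitable for minutes. The mechanisms differ, but each time an ordinary manipulation has changed the thing being studied.

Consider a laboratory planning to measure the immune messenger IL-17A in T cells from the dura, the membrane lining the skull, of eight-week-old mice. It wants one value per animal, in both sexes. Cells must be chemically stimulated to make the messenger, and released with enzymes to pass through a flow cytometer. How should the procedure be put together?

Release is the manipulation to watch, since its effects can linger into any test that follows. Like the pipette in both examples, enzymes applied first would hand the assay altered cells, probably less able to survive stimulation. An already small population would shrink, making each animal's value less trustworthy.

Unlike a recording electrode, however, the enzymes can wait until the cells have responded. Stimulate the intact dura, then digest it. According to one laboratory's qualitative experience, substantially more cells stay alive. Give the membrane four hours at 37°C with the stimulants PMA (20 ng/mL) and ionomycin (1 µg/mL), plus brefeldin A to hold the messenger inside. Only then digest for 30 minutes with collagenase D and DNase I, filter and stain.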